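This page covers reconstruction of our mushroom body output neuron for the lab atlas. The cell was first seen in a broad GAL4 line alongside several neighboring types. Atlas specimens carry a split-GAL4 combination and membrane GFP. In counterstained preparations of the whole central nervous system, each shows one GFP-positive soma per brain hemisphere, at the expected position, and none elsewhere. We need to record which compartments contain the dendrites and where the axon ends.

Trace these specimens directly. Ownership of fibers becomes a problem when other cells share the label, as happens when GAL80 fails to silence a group that expresses its namesake gene. In such crosses, every parent cell type remains a candidate until it is seen to lack the reporter. Here nothing rests on predicted repression, and the target pair is visibly alone.

1. **File the soma count with each stack.** It is the evidence that all labeled fibers belong to one cell type.

2. **Follow each neurite outward from its soma.** Assign the whole arbor to this type, because there are no labeled neighbors whose branches need excluding.

3. **Mark places where the left and right cells overlap.** The cell type is certain there, although the side of origin may not be.

4. **Image the tips with adequate signal.** Split-GAL4 lines can be weak, so use 20xUAS-6xGFP if fine branches fade.

5. **Name the compartments from the counterstain and deposit the tracing.** Shared landmarks make atlas entries comparable.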